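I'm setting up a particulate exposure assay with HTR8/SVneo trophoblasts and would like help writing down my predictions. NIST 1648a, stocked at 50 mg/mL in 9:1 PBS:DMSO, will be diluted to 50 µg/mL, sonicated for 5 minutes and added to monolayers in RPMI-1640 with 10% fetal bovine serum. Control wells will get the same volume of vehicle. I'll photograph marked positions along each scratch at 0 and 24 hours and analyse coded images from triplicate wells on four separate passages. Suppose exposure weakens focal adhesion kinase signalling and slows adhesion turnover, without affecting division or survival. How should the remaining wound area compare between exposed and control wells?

Migrating trophoblasts must form adhesions at the front and release them at the rear. Weaker focal adhesion kinase signalling and slower turnover should hold them back as they move into the scratch. With 10% serum, division will contribute to closure over 24 hours, but you have stipulated that division and survival are unaffected, so that contribution should be similar in both groups. The thousandfold dilution leaves only 0.01% DMSO, which is negligible and matched in the controls.

Express each remaining area as a percentage of its own starting area, and average the triplicates so that passage is your replicate. Exposed wells should have a larger remaining wound area than controls at 24 hours.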